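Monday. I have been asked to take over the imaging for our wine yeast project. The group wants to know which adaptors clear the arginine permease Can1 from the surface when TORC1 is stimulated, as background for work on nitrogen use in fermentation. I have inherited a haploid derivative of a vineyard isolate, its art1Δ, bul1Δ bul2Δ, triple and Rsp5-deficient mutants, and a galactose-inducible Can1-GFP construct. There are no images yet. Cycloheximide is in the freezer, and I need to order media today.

The usual plan would be to keep TORC1 quiet on proline and then add cycloheximide, but that risks a false negative. In Σ1278b, this combination internalises Can1 without Art1 or Bul1/2, whereas on ammonium the response needs Bul1/2. I don't need the low baseline anyway, because cycloheximide pushes TORC1 above its ammonium level.

The proline evidence is limited, its mechanism is unknown, and backgrounds differ in their response to ammonium. I will therefore pilot both media with my mutants, first checking that Can1 stays at the surface on ammonium.

1. My main medium will be minimal, buffered to pH 6.1, with 10 mM ammonium sulfate as its sole nitrogen source.

2. I will exclude arginine, lysine and histidine, which rules out grape must, and complement any auxotrophies genetically. Arginine transport exposes Can1 to Art1, and the other two may do so.

3. I will induce with galactose, then add 3% glucose an hour before treatment so that existing Can1 reaches the surface.

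4. I will split all five strains and give half of each culture 50 µg/mL cycloheximide for three hours.

5. I will draw two concentric ellipses per cell, just outside and inside the membrane, and divide the ring's mean intensity by the interior mean. A drop relative to untreated cells indicates endocytosis.

6. I will blot at 30 minutes for faint ubiquitin conjugates, which should disappear without the responsible adaptors. A rapamycin-sensitive Npr1 shift will confirm TORC1 stimulation, and 5 mM arginine will test Art1.

If the group insists on proline, I will make ammonium the stimulus and delete YPT6, since Can1 otherwise mostly returns to the surface.

I will report each medium separately, and dismiss no adaptor on one medium alone. Nor will I credit vacuolar delivery solely to TORC1, as cycloheximide may also hinder recycling.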